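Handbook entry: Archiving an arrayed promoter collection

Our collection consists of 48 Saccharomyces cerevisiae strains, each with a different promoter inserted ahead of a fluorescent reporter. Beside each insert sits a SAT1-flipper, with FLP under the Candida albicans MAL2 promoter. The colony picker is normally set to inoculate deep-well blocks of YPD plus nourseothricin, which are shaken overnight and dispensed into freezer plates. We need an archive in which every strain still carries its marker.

S. cerevisiae carrying this cassette grows poorly in nourseothricin broth, although it grows on selective agar. A block would therefore give thin stocks and make good clones look like failures.

1. Set the picker to deposit onto YPD agar with 10 or 75 µg/mL nourseothricin. Include the parent to confirm that your dose stops unmarked cells.
2. Incubate at 28–30 °C for two to three days, then spread each clone over about 2 × 2 cm of fresh selective agar. One or two more days should supply enough cells.
3. Scrape each patch into a well of 15% glycerol and freeze at −80 °C. Avoid expanding in drug-free blocks, because MAL2 leaks even on glucose and cells that have excised the marker could accumulate.
4. Check retention by plating equal volumes with and without drug and dividing the selective count by the plain count. Junction PCR alone would pass a mixed well.
5. Revive the archive by pinning onto selective agar, since the same restriction applies after thawing.

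The size of the broth defect is unreported, and the patch timings are suggestions, so inspect growth before harvesting.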